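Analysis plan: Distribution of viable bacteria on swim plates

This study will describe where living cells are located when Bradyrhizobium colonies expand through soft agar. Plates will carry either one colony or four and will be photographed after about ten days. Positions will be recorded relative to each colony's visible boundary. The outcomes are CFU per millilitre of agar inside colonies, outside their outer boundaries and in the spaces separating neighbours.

A hasty estimate would put the density a few millimetres outside a colony near 10⁵ CFU/ml, which can be 100-fold too low. That estimate equates the boundary with a broth visibility threshold of 10⁷–10⁸ cells/ml and imposes a steep exponential fall. However, a shallow, hazy gel can conceal dense populations, and a motile subpopulation seems to run ahead of visible growth. Their relative importance is unresolved.

Our planning values will therefore be 10⁷ CFU/ml at 4 mm outside and 10⁸ between neighbours, with the centre expected to be densest. No position will be assigned a count from its appearance.

Sampling will begin with a pilot transect that continues until counts reach the detection limit. Each transect will be collected from the outside inward, covering several measured distances, the boundary and the centre. Spaces between colonies will be sampled separately. Only an uninoculated plate will serve as a blank.

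Each 100 µl agar sample will be added to 900 µl of sterile diluent, vortexed for 30 seconds, shaken for 10 minutes and vortexed once more. Triplicate 20 µl drops will span total dilutions of 10⁻² to 10⁻⁶ for transparent agar and extend to 10⁻⁸ for turbid agar. The pilot will guide any narrowing of these ranges.

Colonies will be counted after about five days. Density will equal the mean count per drop divided by (0.02 ml × total dilution), with the initial tenfold suspension included. We will report density against distance without presupposing a curve.

High outer counts will prompt microscopy of fluorescently tagged cells before any exclusion for carryover. Any claim of killing between colonies will require live/dead staining and an outgrowth test in fresh medium, because suppressed cells can remain viable.

The planning values are approximate and derive from one strain on four-colony plates of 0.35% peptone, yeast extract and arabinose agar. Their extension to single colonies is an inference that our counts will check. Other ages or agar strengths will need fresh profiles.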